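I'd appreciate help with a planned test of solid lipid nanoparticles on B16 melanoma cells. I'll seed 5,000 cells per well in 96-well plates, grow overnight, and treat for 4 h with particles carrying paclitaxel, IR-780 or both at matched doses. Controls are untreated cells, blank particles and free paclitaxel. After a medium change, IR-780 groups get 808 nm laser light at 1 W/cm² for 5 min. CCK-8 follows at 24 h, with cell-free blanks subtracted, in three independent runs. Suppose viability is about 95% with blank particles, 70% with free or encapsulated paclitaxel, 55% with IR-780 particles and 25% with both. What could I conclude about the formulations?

Your laser step relies on cells and medium being nearly transparent at 808 nm. That holds for ordinary unpigmented cultures, but B16 cells can make melanin, so it is worth asking whether light alone could kill them. Each well receives roughly 100 J. Medium and a sparse monolayer should absorb only around 1% of that, giving a rough rise of a few degrees at most in 100 µL. Explaining a 45% loss in five minutes would need temperatures well into the forties. A dense, pigmented tumour could heat that much, but a few thousand cells are very unlikely to. Laser-only wells would confirm this cheaply.

The other question is whether IR-780 needs the light, since it can accumulate in mitochondria and has some dark toxicity. Its share depends on your dose. This would not change the ranking of the treatments, but you would need unirradiated IR-780 particle wells before calling the whole effect phototoxicity.

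You could conclude that the carrier is well tolerated, that encapsulated paclitaxel is as active as free drug under these conditions, and that IR-780 particles with irradiation reduce the viable cell signal substantially. The co-loaded particles with irradiation are clearly the most effective treatment. Independent action predicts about 39% viability (0.70 × 0.55), so 25% suggests a greater than additive effect, although a firm claim of synergy needs a dose series. The laser alone is unlikely to account for any substantial part of these results.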